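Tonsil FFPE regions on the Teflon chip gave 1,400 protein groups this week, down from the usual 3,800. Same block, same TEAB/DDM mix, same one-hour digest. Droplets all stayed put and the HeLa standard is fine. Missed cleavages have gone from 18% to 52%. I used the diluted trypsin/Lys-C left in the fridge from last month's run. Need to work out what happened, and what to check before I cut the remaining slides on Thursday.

The month-old diluted trypsin/Lys-C is almost certainly the cause. Dilute enzyme loses activity in the fridge through autolysis and adsorption, which fits the jump to 52% missed cleavages. The predigested HeLa standard only clears the LC-MS.

Before Thursday, I'll digest spare regions in triplicate with old and freshly reconstituted enzyme, using the same buffer and one-hour incubation. Intact HeLa lysate will do if tissue is short.

- If fresh enzyme restores about 18% missed cleavages and 3,800 protein groups in tonsil, I can go ahead.
- If both are poor, I'll check that the TEAB is at pH 8 to 8.5 and the chip reaches digestion temperature, then repeat with fresh buffer.
- If those are fine, I'll verify the decrosslinking temperature and that the chip cools before enzyme goes on, then try another enzyme lot.

I'll hold the remaining slides until a test passes. This week's samples should stay out of the quantitative comparison, since normalisation won't correct such different digestion. Any leftover digest may be worth returning to pH 8 and redigesting for identifications.

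From now on, I'll freeze concentrated single-use aliquots at −80 °C in the supplier's recommended solution, dilute just before use and discard the remainder.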